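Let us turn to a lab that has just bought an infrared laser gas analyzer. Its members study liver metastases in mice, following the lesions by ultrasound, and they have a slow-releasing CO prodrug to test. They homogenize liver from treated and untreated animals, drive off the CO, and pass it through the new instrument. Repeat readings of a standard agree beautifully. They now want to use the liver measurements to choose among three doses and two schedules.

Ask yourselves what the laser sees. It sees all the CO liberated from that liver, including the substantial amount present before anyone picked up a syringe. Better optics reduce instrument noise, but the mice still differ from one another. A dose can act on a tumor while its small, short-lived contribution stays buried in those differences. Insist on an increase, and you may throw that dose away.

The ultrasound machine is what should settle this. Give each regimen a companion group receiving the spent, CO-depleted compound. Begin with about six mice per group, keep weekly totals equal when comparing schedules, and scan weekly for two to four weeks. Regress log tumor volume on day, treatment and their interaction, using generalized estimating equations clustered by mouse. That interaction is the change in growth rate.

Agree beforehand to take the lowest tolerated dose with meaningful slowing and a 95% interval wholly below zero, then verify by histology. Could liver CO still prove useful? Possibly, since few compounds and sampling times have been examined. First show that it follows response in your animals.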